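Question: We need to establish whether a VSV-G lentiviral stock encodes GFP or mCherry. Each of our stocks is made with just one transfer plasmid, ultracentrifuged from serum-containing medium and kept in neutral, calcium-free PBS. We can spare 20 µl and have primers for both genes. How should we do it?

Best answer: Leftover plasmid is the usual worry, but yours would carry the same reporter as the vector.

You are also sampling units that can bunch together, which misleads methods that score each bunch once. Analyses of neural responses can likewise undercount the variables encoded, probably because similar groups merge. Your serum-poor vector may well be aggregated. Light scattering could show a 400-500 nm peak, which more serum per virion would disperse.

But you are asking which sequence is present, and sticking together cannot change that. Lyse the aliquot as it is, extract RNA, and run RT-PCR with both primer pairs, including known positives and a water control. Label the stock according to which reporter amplifies.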